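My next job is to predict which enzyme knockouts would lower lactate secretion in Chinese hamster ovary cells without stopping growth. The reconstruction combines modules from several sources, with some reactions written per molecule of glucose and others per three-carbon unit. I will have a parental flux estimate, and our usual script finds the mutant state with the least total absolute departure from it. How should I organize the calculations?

The mixture of per-glucose and per-three-carbon equations catches my attention. Our script adds their flux changes as though they were comparable. But multiplying an equation by θ divides its flux by θ, so each author's convention helps set the cost of a route.

In yeast, rescaling can change even lethality under this objective, linear MOMA. The algebra carries over to my cells, but whether these modest differences matter is a risk I need to check.

First I'll make a test copy. I'll pick four reactions on competing routes around pyruvate and NADH, multiply their coefficients by 0.01, 0.1, 10 and 100 respectively, and divide their bounds and parental fluxes by those numbers. Another copy, converted in the same way to a per-glucose basis, will test the conventions I actually have.

Then I'll add an objective in which θ cancels. After splitting reversible steps into nonnegative forward and backward fluxes, I'll define intracellular turnover as tₘ(v) = Σᵢ max(Sₘᵢ, 0)vᵢ, with S holding the stoichiometric coefficients. The quantity to minimize is Σₘ|tₘ(v) − tₘ(w)|, for knockout v and parent w, subject to steady state, bounds and the deletion. I'll look for both directions running together, since that can mimic real turnover.

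I'll run several knockouts through both objectives in every copy. At each optimum I'll find the lowest and highest growth, lactate secretion and branch fluxes, all in original units, because single solutions could differ merely through ties.

Movement under our old script alone means that notation is influencing its predictions. No movement means that they survive the scalings I tried. If the minimum turnover distance moves, I'll debug my conversions and solver tolerances.

Finally, I'll repeat with other equally credible parental estimates. Removing scale dependence doesn't prove accuracy, so I'll send the knockouts that consistently look good under turnover for growth and lactate assays.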